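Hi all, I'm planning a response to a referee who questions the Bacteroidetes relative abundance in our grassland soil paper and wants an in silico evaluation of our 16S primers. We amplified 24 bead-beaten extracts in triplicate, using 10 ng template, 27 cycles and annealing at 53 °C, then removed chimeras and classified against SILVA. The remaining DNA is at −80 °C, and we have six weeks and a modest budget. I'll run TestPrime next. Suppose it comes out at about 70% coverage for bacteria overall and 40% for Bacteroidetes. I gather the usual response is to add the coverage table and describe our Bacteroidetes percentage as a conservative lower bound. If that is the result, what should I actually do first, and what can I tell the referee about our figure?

With 40% coverage against 70% overall, it is tempting to conclude that we undercounted Bacteroidetes. For our percentage to be a lower bound, though, the Bacteroidetes in this soil must have been recovered no more efficiently than the rest of its community. Does TestPrime tell us that?

It counts database sequences that satisfy a matching rule, whereas our tubes contain organisms weighted by local abundance. SILVA includes many gut and marine Bacteroidetes, and a few well-matched soil families could dominate our samples. If those amplify well while other bacteria are missed, our percentage could even be too high. The matching rule also differs from the reaction, because at 53 °C a mismatch far from the 3′ end may cost little. Restricting the search to soil lineages and allowing a mismatch would refine the prediction, but would not measure the bias. Nor can our reads settle it, since they omit whatever failed to amplify and their primer sites come from the primers themselves.

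Do the other methods help? Triplicates reduce random variation, and 27 cycles with chimera removal is reasonable, but neither removes a consistent primer preference. Lysis efficiency and 16S copy number could shift the figure relative to cell counts, though they don't bear on the primer question if we compare 16S proportions within the same DNA. We still have that DNA. A second primer pair would bring its own bias, so a comparison without 16S primers is worth more.

We should first send about six extracts spanning our Bacteroidetes range for PCR-free shotgun sequencing, which is plausibly within the time and budget. We need enough depth for a few thousand 16S fragments each, classified against the same SILVA release and compared with the matching amplicon results. We can give the referee the coverage table and that comparison, describing our figure as the proportion of amplicons recovered with these primers. We can be confident that coverage alone does not justify calling it a lower bound, and should state a direction of bias only if the paired data show one.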